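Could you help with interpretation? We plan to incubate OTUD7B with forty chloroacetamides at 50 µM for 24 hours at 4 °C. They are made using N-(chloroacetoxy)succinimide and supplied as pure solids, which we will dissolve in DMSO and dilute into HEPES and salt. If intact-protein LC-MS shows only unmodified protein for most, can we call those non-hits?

With negatives, I ask whether something left from preparation could be muting the assay. Blood plasma, for example, brings small solutes that reduce its measured cleavage by a protease. The equivalent in crude chloroacetamide screens is hydroxylamine, added to quench spare ester, which can wipe out OTUD7B's signal and so conceal hits, although its close homologue tolerates it.

That requires hydroxylamine to reach the protein. Your compounds are pure solids, with no ester to quench and no quencher to carry over. So yes, report them as showing no detectable labelling under these conditions, and follow up those that give the expected single adduct.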